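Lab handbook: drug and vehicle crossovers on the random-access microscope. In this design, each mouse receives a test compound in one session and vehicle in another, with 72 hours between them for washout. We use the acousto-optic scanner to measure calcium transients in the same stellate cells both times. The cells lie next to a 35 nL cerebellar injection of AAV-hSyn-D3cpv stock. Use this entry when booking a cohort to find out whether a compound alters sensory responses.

1. Book both sessions to finish by day 10 after injection with mannitol, or day 5 without it. These cells are bright by days 3–4 but last only about twelve or six days respectively, so a standard three-week wait can miss them entirely.
2. Calculate the latest start as deadline − (sessions − 1) × spacing. Our washout gives day 7 with mannitol. Without it, the answer is day 2, which is too early. Days 6 and 9 leave some slack.
3. Complete handling and injection habituation before surgery, because recovery takes about three of the available days.
4. Give approved intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before the virus to delay the damage.
5. Pilot each batch, since these dates are thinly supported. Collect full stacks every two to three days from day 3, and put the deadline two to three days before beading, swelling or loss appears.
6. Counterbalance treatment order, because deterioration can mimic a drug effect.
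7. Repeat stacks at both sessions and three days afterward, since point scans miss axonal damage. Flag recordings that shortly precede it.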